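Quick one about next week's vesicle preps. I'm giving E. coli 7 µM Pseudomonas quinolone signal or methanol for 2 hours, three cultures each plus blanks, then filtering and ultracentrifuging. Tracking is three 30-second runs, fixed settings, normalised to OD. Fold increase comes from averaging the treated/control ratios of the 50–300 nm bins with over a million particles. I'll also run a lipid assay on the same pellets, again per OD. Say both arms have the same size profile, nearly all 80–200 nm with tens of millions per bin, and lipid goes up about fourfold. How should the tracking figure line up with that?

With matching size profiles, lipid per vesicle should be about the same in both arms, so particle number and lipid should scale together. Dividing both by the same OD preserves that agreement.

Averaging bin ratios could distort things, because sparse bins get as much weight as full ones and a cutoff can favour upward fluctuations. Your main bins, though, sit tens of times above the million-particle threshold, and with identical profiles each has the same expected ratio. A few marginal tail bins will add some noise, but are unlikely to move the average far. The ratio of summed counts gives you an easy cross-check.

The tracker could also saturate in the treated arm. If your figures are per mL and the bins are 10 nm wide, a dozen bins at roughly 30 million each give about 400 million particles per mL, within the usual working range of roughly 100 million to a billion. Finer bins would imply a higher total, but that range accommodates a fourfold difference after routine dilution. Aim for about 20 to 100 particles per frame and correct for any dilution. Three 30-second runs should then give roughly a thousand or more tracks, making counting error small beside a fourfold change. Any small vesicles missed at fixed settings will be missed in the same proportion in both arms.

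Your tracking figure should therefore also be about fourfold after blank subtraction, with roughly three- to fivefold being reasonable agreement. Together, the readouts would indicate about four times as many similarly sized vesicles per OD unit.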